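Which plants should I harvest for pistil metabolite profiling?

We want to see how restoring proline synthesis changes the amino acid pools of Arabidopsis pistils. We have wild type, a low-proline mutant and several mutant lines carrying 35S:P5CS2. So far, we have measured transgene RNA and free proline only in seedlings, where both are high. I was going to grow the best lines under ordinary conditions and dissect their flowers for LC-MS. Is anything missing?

Best answer: High proline in young 35S:P5CS plants does not guarantee high proline in their flowers. Expression can fade around flowering, leaving you to profile pistils in which nothing was restored. Rejecting every line that fades may leave you without material.

Plan for a salt treatment despite the good seedling results. As flowering starts, give half the plants of each genotype 100 mM NaCl (5.84 g per liter) twice weekly, and continue until dissection is finished. Collect only flowers formed during that period. Monitor wild-type pollen for damage, and use less salt if any appears.

Before paying for profiles, assay proline in three or more inflorescence samples per group. Treated transgenics should approach untreated wild type and clearly surpass treated mutants. The latter comparison is essential, since salt induces native P5CS1 and shifts metabolism by itself.

Support for this treatment comes from a single laboratory, and recovery in whole inflorescences need not extend to pistils, so check those directly. If your untreated flowers retain high expression and proline, use them and omit the salt.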